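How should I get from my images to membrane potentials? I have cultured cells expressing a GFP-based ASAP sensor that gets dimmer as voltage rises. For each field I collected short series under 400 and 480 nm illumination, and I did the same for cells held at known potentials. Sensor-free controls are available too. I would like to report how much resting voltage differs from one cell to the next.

Your images combine light from surface sensor, sensor in internal compartments, and background. Only the first follows membrane potential. The internal pool, probably because it sits in acid, can show strongly at 400 nm while barely appearing at 480 nm. Averaging entire cells therefore adds an uneven apparent depolarization, which your sensor-free controls cannot subtract away.

Use the 480 nm image to select just a thin strip of plasma membrane, working with frames after the first second. Check it at 400 nm and discard sections beside internal spots or with indistinct labeling. On exactly those pixels, find R = (mean F480 − background480)/(mean F400 − background400).

Process your clamped cells the same way, keeping optics and buffered pH constant. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and read unknown voltages from the curve's steep portion.

This practice has only qualitative backing, from rEstus in HEK293T cells. Before calling your spread biological, check whether broader strips lower R, and narrow them if so.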